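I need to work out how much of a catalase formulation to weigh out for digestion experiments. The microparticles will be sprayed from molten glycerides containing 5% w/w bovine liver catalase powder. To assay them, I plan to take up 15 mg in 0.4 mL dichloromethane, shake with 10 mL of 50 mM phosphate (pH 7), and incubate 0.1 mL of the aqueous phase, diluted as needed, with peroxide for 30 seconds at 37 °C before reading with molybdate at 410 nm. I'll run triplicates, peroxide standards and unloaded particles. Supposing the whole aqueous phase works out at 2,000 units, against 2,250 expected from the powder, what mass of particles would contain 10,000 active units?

The 15 mg sample nominally contains 0.75 mg of catalase powder, corresponding to 2,250 units, or 150 units per milligram of particles. Along the way, enzyme could be left in the spraying equipment, inactivated in the melt, denatured at the dichloromethane–water interface or retained with the lipid. What reaches the buffer in active form is 2,000 units, or about 133 units per milligram. Since that figure already covers the whole aqueous phase, no further correction for the aliquot or dilution is needed.

Losses during manufacture are properly reflected in this number, because that activity is absent from the particles being weighed. Losses during extraction are different, because they would make the particles appear weaker than they are. Solvent interfaces can unfold proteins, so the concern is reasonable, but the recovery limits its size. All losses together amount to only about 11%. Even if extraction caused every bit of that, the particles would hold 150 units per milligram and the required mass would be about 67 mg. A much larger extraction loss could be hidden only if the particles were substantially richer in enzyme than the melt, which nothing here suggests. The shortfall cannot be assigned specifically to encapsulation, but choosing a mass does not require that.

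At the final step, carried-over lipid could scatter light at 410 nm and mimic residual peroxide. Glycerides are barely soluble in buffer, the extract is diluted, and the unloaded particles check for this, so it should be negligible.

The mass to weigh is 10,000 × 15 / 2,000, or 75 mg of particles, for 10,000 active units as defined by this assay. If extraction accounted for the entire shortfall, that portion would contain about 11,250 units, a modest excess that does not justify changing the figure.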